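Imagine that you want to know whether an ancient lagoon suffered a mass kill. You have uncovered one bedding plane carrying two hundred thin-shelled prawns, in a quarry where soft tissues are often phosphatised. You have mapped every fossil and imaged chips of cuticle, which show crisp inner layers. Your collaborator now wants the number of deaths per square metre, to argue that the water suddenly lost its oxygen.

Before you divide by the area, ask how many of those prawns actually died. A healthy population sheds skins continually, and those can cover a lagoon floor too.

You may think the crisp layers settle it, since decapods resorb inner cuticle before moulting. But that test was borrowed from thick-shelled lobsters. A thin-shelled prawn can leave a moult with even its finest inner laminae in place. The evidence is too slight to give an error rate, but the layers will not earn you so much as a "probably dead".

So what do you count? You count bodies with muscle. First, find out whether comparable specimens in these beds routinely preserve it, because only then does emptiness mean anything. Second, search each body in visible light and in ultraviolet at 365 nanometres, remembering that shell glows as well.

Third, test the empty ones. Take emission spectra from several spots, each about a square millimetre, through a 410 nanometre long-pass filter. Divide each curve by its maximum and lay it over known muscle and cuticle from the quarry. You are asking whether every spot looks like cuticle.

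Fourth, look at the joints. Moulting tends to remove the carapace and leave sternum, limbs and pleon together. Rotting loosens the carapace and then parts the cephalothorax from the pleon. An exposed corpse can lose its carapace too, so you need evidence of still water and quick covering.

Fifth, make three columns and note your reasons. Muscle puts a fossil among the carcasses. A well-exposed body without the expected muscle goes among the moults, most securely if only its carapace is gone. Everything else is indeterminate.

Now divide carcasses by area, and repeat with the indeterminates added for an upper bound. If most of your prawns are moults, their abundance is no evidence of suffocation.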